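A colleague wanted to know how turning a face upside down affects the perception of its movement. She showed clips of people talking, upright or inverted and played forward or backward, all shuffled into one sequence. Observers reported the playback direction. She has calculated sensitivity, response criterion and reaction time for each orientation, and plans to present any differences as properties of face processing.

The shuffling could itself create two of those differences. Observers may let an upright face suggest "forward", shifting the criterion, and orientation switches may especially slow inverted trials. She should rerun the task with upright and inverted faces in separate blocks, giving half the observers each order and keeping playback direction random and balanced within blocks. The upright sensitivity advantage should remain, while the criterion and speed differences may disappear. Evidence for these mechanisms is limited, so she should see what survives blocking before crediting either difference to face processing.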